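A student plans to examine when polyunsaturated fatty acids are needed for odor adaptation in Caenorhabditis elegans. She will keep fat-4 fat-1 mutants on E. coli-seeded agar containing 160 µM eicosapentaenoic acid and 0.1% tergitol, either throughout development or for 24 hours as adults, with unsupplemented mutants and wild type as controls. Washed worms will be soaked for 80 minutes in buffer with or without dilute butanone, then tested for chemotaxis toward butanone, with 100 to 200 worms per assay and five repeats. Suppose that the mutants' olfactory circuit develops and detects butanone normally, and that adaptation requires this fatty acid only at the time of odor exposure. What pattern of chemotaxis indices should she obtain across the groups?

I'll begin with what each group has available during the butanone soak. Wild type makes its own EPA, while the fat-4 fat-1 mutants lack the desaturase activities needed to make it. Mutants fed EPA throughout development will have it, and so should those fed only as adults, since 24 hours is ample for dietary fatty acid to enter their lipids. If the circuit is built normally and EPA is needed only during exposure, both feeding schedules should work.

Could washing and 80 minutes in buffer remove the supplement just when it is needed? Washing removes external fatty acid, but incorporated EPA sits in membrane phospholipids and other stores. Most of that pool would have to disappear in little more than an hour, which is unlikely.

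I also wonder whether EPA or tergitol could reduce attraction by itself and imitate rescue. To do that, it would have to bring a strong attraction down to roughly the adapted level. I see little reason to expect this from restoring a normal lipid with a modest amount of carrier. More importantly, she has buffer-soaked worms from each feeding group. A general impairment would lower their index too, whereas restored adaptation appears as a gap between buffer-soaked and butanone-soaked worms on the same diet.

I therefore expect all four groups to show similarly high chemotaxis indices after buffer alone, roughly 0.7 to 0.9. After butanone, wild type should fall substantially, perhaps to roughly 0 to 0.3 depending on the dose, while unsupplemented mutants should stay near their buffer value. Both supplemented groups should fall toward the wild-type level, with adult-only feeding about as effective as lifelong feeding. That pattern would show that supplying EPA in adulthood is sufficient, although it would not narrow the requirement to the 80 minutes of exposure itself.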